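Dear student,

Profiling a tissue's supporting membranes means dissolving them so that a mass spectrometer can identify their proteins. One enzyme used, collagenase, chops collagen into pieces that routine searches overlook. Still, collagen IV ranks near the top, probably thanks to its uncut tips. What gets measured can have a different fate from the bulk.

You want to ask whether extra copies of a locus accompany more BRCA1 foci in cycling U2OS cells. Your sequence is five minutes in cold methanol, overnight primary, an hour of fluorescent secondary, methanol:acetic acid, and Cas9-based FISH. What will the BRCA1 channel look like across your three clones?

Your target is vulnerable to a later step, but its label may not be. Think of acid as the enzyme and the antibody deposits as those tips. Judging by the unlabelled protein, you would predict too little and split a single-cell experiment needlessly.

I expect countable foci, possibly against more background. Methanol:acetic acid wipes out most histone staining when applied first, yet staining already finished can withstand it with counts intact and no formaldehyde. That finding isn't universal among labs, and BRCA1 counts need confirming. Keep your order, use 1:1 acid fixative for 20 minutes at −20°C, and verify that counts after FISH match methanol-only counts before comparing clones.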